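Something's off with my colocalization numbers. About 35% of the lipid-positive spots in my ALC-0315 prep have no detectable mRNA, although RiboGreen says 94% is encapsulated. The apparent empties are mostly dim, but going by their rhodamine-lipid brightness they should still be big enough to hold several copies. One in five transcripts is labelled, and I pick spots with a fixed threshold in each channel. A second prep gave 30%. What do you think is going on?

Most of your empties probably contain only unlabelled mRNA. With one in five labelled, a particle holding five copies is dark 33% of the time, and one holding three is dark 51% of the time, which fits the bias towards dim spots.

Your threshold may also miss single labelled transcripts, and some particles may really be empty. RiboGreen doesn't exclude that, because it measures the fraction of RNA enclosed, not the fraction of particles loaded.

First, measure background-subtracted RNA intensity at every lipid position and compare it with single free transcripts to recover missed spots. Then make a prep with 40% labelled mRNA. If sampling explains everything, 35% should fall to roughly 10 to 15%. If it stays much higher, use fully labelled mRNA to count true empties directly.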